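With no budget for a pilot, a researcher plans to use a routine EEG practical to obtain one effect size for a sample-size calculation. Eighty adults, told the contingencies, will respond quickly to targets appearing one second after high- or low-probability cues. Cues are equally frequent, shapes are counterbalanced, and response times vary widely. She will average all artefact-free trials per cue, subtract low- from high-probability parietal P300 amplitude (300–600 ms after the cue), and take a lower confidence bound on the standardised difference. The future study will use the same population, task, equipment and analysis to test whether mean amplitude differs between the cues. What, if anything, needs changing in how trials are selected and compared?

The wide spread of response times is the first thing to draw attention, because responses will probably be faster after high-probability cues, and movement-related activity can contaminate a P300 comparison. That might suggest matching trials on response time. Here, however, the window closes 600 ms after the cue, 400 ms before the target appears, so neither the target nor the response to it can contribute. Matching would select trials on a consequence of the cue and could remove part of the effect she wants to estimate.

Anticipation could begin within the window, and a slow preparatory negativity may differ between cues. That would matter to a claim about one particular neural process. Her future test asks only whether mean amplitude differs, and any such contribution will be part of the same measurement in both studies.

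The cues might also differ in ways unrelated to their meaning. They are equally frequent, though, which removes an oddball effect of cue rarity, and counterbalancing deals with shape. Participants are told the contingencies, so there is no need to discard an initial learning period. Artefact rejection may leave somewhat unequal trial counts, but a mean over a fixed window, unlike a peak, is not biased by a noisier average.

The remaining question is whether the effect size will transfer. A standardised difference depends on measurement noise as well as on the underlying effect, so borrowing one from another set-up can mislead. Here the population, task, equipment and analysis are the same, so the practical should contain the noise the future study will face. Selecting a cleaner subset of trials would break that correspondence.

With eighty participants, the standard error of a small or moderate standardised paired difference is about 0.11 to 0.12, and taking a lower confidence bound allows for that uncertainty. If the effect is small, the bound may lie near zero and imply a very large study, but that would be useful information and no fault of the trial selection. The contrast and window are fixed beforehand, so the estimate is not inflated by picking the best result.

Nothing needs changing in how trials are selected or compared. She should average all artefact-free trials per cue and proceed with the calculation as proposed.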